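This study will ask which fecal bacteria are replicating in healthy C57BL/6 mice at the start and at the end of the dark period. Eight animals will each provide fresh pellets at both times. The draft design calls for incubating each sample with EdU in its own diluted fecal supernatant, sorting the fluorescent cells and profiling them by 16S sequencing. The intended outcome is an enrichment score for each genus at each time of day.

The labeling medium will be changed to equal volumes of fecal supernatant and autoclaved, reduced BHI containing hemin. Supernatant by itself yields essentially no labeled cells, whereas this mixture yields a sortable population and labels nearly as well as undiluted broth.

Samples will stay anaerobic until fixation. Pellets will be dispersed 1:10 in PBS reduced with 1 mg/mL L-cysteine and cleared at 700 × g for one minute. Cells will be collected at 6,000 × g for three minutes, and that supernatant will go into the medium. After washing and resuspension in reduced PBS, cells will be diluted 1:10 into the medium and held at 37°C for three hours with 20 µM EdU. Parallel tubes will receive no EdU. All tubes will be fixed in 40% ethanol, clicked with 5 µM far-red fluorescent azide, washed and counterstained with SYBR Green.

The labeled fraction will be calculated by subtracting the clicked no-EdU background from the positive events and dividing by all DNA-stained cells. It varies among cohorts, so we will measure it in these animals before scheduling, using sorting time = target cells ÷ (labeled fraction × event rate × recovery).

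We will sort and then sequence the positive fraction, the starting community, the whole incubated community and the sheath fluid. Each genus will be scored as its relative abundance among positives divided by its relative abundance in the matching incubated community. The starting sample is unsuitable as a denominator because incubated samples are expected to have fewer taxa and a different composition.

Absence from the positive fraction will be interpreted only for taxa confirmed to be capable of labeling, since many gut isolates grow without doing so. Scores may reflect activity in the gut and may favor abundant, fast-growing organisms. We will therefore report differences between collection times as differences in replication in the assay medium.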